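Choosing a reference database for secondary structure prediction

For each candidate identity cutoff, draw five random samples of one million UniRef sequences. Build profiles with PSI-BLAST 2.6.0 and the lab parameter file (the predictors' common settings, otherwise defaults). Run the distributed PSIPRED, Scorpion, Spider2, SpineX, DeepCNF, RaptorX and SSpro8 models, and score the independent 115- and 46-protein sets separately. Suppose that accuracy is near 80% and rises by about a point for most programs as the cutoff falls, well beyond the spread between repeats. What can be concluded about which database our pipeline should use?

The comparison holds database size, search settings and trained models constant while changing redundancy. A modest gain is mechanistically reasonable, because a million sequences drawn at a lower cutoff contain fewer near-duplicates and can supply more varied homologues for each profile.

One concern is that a single PSI-BLAST version and parameter file may give the programs inputs unlike those they were trained on. That could shift their absolute accuracies or their ranking. To change the database choice, however, the mismatch would have to vary with cutoff enough to create a similar gain in most of the programs. This is unlikely, since the settings are those the predictors commonly use, the profiles are of the standard kind, and accuracy near 80% is about what working models should achieve. These are also the settings under which the pipeline will run.

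The other consideration is how far the result extends. The repeats measure variation from database sampling, while the small test sets, especially the 46 proteins, limit the precision of the gain on other proteins. Scoring the same proteins at every cutoff removes much of that variation, and agreement across programs and both sets would leave little reason to doubt the direction.

The pipeline should use the lower-cutoff database, choosing the lowest tested cutoff at which the gain holds. At one million sequences and with these settings, about one percentage point of improvement can be expected for most of the predictors. Whether that sample also matches a much larger, complete UniRef database is a separate comparison.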